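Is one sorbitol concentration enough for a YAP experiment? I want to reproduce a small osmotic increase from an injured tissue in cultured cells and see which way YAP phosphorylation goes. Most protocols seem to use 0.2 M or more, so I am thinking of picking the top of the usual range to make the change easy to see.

Let the tissue choose your main concentration:

Added sorbitol (mM) ≈ injured osmolality − uninjured osmolality (mOsm/kg).

For mouse colon early in regeneration, that comes to about 100 mM. Twenty minutes at this level drives YAP phosphorylation down in HeLa cells, and the drop requires OXSR1. At 400 mM, phosphorylation goes up in HEK293T cells. You therefore can't count on a big dose to magnify what a small one does. The severity of the stress may be the reason, but so may the cells' resting phosphorylation, and a switch at 200 mM is unproven.

Not every lab gets the same pattern, so confirm the direction yourself. Plate one line at one density and serum level, treat it with 0, 100, 200 and 400 mM for 20 minutes, and blot phospho-S127 against total YAP. Add qPCR for CTGF or CYR61, because the blot alone won't tell you whether YAP is active.

Then answer your question from the dose that matches your tissue, even if a higher one gives a prettier band.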